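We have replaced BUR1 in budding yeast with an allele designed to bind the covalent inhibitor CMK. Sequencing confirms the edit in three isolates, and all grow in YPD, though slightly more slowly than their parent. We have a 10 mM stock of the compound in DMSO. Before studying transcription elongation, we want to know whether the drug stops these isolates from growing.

Spot threefold dilutions of density-matched isolates and parent on YPD agar containing 10 µM CMK, and on 0.1% DMSO agar. This choice follows from how growth data arise.

Let active kinase A be made at rate s, turned over or diluted with rate constant d, and inactivated by free drug I:

dA/dt = s − (d + kI)A.

At steady state, the active fraction is d/(d + kI). If I falls, activity returns even though binding is irreversible. In liquid, recovery starts within about one cell cycle, so an hours-long growth curve can mostly measure recovering cells. On agar, a few cells share a large reservoir, which should keep I high and can block growth for days. This mechanism is likely but unproven.

After two to three days at 30°C, compare each strain with its own DMSO control. Pass isolates that barely grow on CMK while the parent is unaffected. In liquid, measure substrate phosphorylation at 15 minutes, or redose every 20–30 minutes. Results differ among laboratories, so check your own window by immunoblotting through 90 minutes.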